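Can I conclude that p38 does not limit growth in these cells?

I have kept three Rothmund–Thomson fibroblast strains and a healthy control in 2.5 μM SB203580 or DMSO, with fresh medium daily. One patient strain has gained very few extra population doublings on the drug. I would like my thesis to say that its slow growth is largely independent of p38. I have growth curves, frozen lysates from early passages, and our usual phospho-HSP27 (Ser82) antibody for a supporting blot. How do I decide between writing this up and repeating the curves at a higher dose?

Most people would first blot phospho-HSP27 and, if it stayed strong, repeat the curves with more drug. That could waste months. In Rothmund–Thomson fibroblasts this band can remain undiminished while p38 is blocked, even as it falls in the healthy control. Other kinases can phosphorylate Ser82. Your conclusion depends on showing inhibition in that particular strain, so examine MK2, which p38 phosphorylates directly.

1. Choose paired DMSO and drug lysates for each strain, harvested while the cells were young and cycling. Senescence can move p38 activation in either direction.
2. Run a gel that separates the 45–50 kDa region well, and probe for total MK2. Use a loading control that runs elsewhere.
3. Find the doublet in each DMSO lane. Its upper band is activated MK2. Cells given 30 μM anisomycin for 45 minutes will mark that position, and phosphatase treatment will distinguish it from an isoform.
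4. Score p38 as inhibited if the drug removes the upper band and leaves the lower one. You can compare upper/(upper + lower) intensities, although no cutoff has been validated.
5. Use any spare lysate for phosphorylated and total HSP27, trusting that readout only in strains where it follows MK2 under your daily dosing.

If the upper band is gone, keep your dose, whatever phospho-HSP27 shows. You can write that inhibiting p38 did little to improve this strain's growth under your conditions. If the upper band survives, check the drug stock and feeding schedule before interpreting the curves. If the DMSO lane has no doublet, the blot is inconclusive and cannot support your claim.

The evidence for persistent HSP27 phosphorylation is qualitative and comes from very few strains. Its mechanism is unknown, so show your own paired blots, and avoid attributing it to RECQL4 deficiency.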